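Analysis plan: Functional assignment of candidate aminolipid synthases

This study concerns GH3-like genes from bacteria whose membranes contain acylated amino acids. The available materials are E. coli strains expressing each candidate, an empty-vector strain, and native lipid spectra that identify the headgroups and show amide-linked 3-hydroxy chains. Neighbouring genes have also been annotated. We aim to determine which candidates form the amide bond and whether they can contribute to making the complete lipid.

The primary outcome will be product formation in supplemented crude lysate. Cellular lipid profiles will not be used to exclude candidates, because active enzymes can go undetected in living E. coli. Limited free fatty acid is a possible explanation, and supplementing cultures may not help because uptake converts it to acyl-CoA.

Every candidate will be tested separately with palmitate and its expected 3-hydroxy acid. Relying on the native chain alone risks a false negative, as its signal can be far lower.

1. Candidate and control extracts will contain about 1.5 mg/mL protein.
2. Each acid (10 µL, 200 mM) will be dried with Triton X-100 (100 µL, 0.1%), resuspended in Tris and sonicated for 20 minutes.
3. Reactions of 200 µL will combine this dispersion with 100 µL extract, 50 mM Tris at pH 8, 5–10 mM ATP, 10 mM MgCl₂ and the amino acid, provisionally at an unvalidated 1 mM.
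4. Incubation at 30°C will end after 30–60 minutes with 500 µL methanol and 250 µL chloroform. Bligh–Dyer organic phases from several matching reactions will be pooled for LC-MS.
5. Target neutral masses will equal the sum of the two substrates minus 18.011. Hydroxy acid samples will also be searched for diacylated products, which host enzymes appear to generate.
6. A positive call will require absence from the empty-vector control and a steep decline on omitting ATP, magnesium or fatty acid individually. Meeting these criteria with either acid will suffice.
7. Positives will be incubated with hydroxy acid and a second lysate containing a candidate O-acyltransferase, such as a neighbouring α/β-hydrolase. Predominantly mature lipid will support the pathway, with confirmation by native gene deletion where practical.

The conditions derive from one unpurified enzyme whose preferences were assessed qualitatively. We will therefore vary chain length and amino acid, and report negatives as undetected under these conditions.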